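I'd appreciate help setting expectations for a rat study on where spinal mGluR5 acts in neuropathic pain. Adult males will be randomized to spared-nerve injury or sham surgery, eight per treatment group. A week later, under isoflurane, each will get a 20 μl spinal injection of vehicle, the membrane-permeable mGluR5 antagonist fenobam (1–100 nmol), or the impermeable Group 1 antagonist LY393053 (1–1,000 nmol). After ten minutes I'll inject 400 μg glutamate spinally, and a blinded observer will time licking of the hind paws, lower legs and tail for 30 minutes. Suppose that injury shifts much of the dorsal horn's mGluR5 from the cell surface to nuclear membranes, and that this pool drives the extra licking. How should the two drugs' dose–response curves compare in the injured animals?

Fenobam crosses membranes and can reach mGluR5 at both the surface and the nucleus. LY393053 reaches only surface receptors, while injected glutamate can enter neurons through transporters and activate the internal pool. On your premise, only fenobam can block the source of the extra licking.

The drugs also differ in selectivity, since LY393053 blocks mGluR1 too. Could that account for the gap? Spinal mGluR1 promotes nociception, so blocking it should add to the relief from LY393053. That might narrow fenobam's advantage, but it would not create it, and it leaves the nuclear pool active. The shams also show what LY393053 can achieve when more mGluR5 is at the surface. Compare maximal effects especially, because potency also depends on affinity and tissue penetration.

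In injured rats, fenobam should give the deeper dose-dependent reduction, removing much of the extra licking and bringing it towards or below the vehicle-treated sham level. LY393053 should give a shallower curve that levels off at partial relief, with substantial licking remaining even at 1,000 nmol.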